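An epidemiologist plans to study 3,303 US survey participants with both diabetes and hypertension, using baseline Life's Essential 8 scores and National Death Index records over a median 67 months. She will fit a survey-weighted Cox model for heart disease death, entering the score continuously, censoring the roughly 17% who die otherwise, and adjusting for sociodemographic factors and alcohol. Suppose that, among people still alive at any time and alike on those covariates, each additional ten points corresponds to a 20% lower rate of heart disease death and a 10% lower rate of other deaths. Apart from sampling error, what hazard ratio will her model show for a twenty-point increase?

Let's follow one participant from her baseline examination. Each month she is alive, she faces some rate of heart disease death and some rate of dying otherwise. Whenever someone dies of heart disease, the Cox model compares that person's score with those of everyone still at risk, including her. If she dies of cancer in month 40, she contributes until then and leaves the comparisons. So we only ever count her while she is alive and able to have the event.

We might worry that losing 17% this way distorts the association, especially as low scorers leave faster. That does change who remains, but our supposed 20% reduction is already defined among people still alive and alike on the covariates. It is a cause-specific hazard ratio, exactly what this model estimates. We need no assumption about what would have happened to our participant had she escaped cancer, and the 10% reduction in other deaths does not enter the calculation.

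Those deaths would matter if we read the result as a ratio of cumulative probabilities. Higher scorers avoid other deaths for longer and so have slightly more time in which to die of heart disease. To describe absolute risk, we would combine both hazards in a cumulative incidence calculation, but that is a different question.

For twenty points, we apply the ten-point ratio twice, giving 0.80 × 0.80 = 0.64. Her model should show a hazard ratio of about 0.64, meaning a 36% lower rate of heart disease death among otherwise comparable people still alive.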